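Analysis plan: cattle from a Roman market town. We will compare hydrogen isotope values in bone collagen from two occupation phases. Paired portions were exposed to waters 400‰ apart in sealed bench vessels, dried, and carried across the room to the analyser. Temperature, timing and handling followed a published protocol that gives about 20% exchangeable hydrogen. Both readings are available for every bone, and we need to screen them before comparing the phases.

Expecting 20% misleads when collagen is equilibrated online, in an evacuated autosampler at 60°C for two hours, where about 6% exchanges. Our portions were equilibrated offline, matching the source of our figure, so that expectation stands.

We will screen for pair differences near 80‰ and correct each bone as usual with its own fraction, f = pair difference / (400α), stating the fractionation factor α. Laboratories report mixed fractions, so we will check the expectation against our pairs and confirm that the standards pass before comparing phases.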